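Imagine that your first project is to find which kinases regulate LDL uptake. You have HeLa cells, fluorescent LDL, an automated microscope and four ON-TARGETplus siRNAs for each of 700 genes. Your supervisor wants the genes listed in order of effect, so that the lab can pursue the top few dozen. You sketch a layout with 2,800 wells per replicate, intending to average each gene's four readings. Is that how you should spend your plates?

Ask what those wells buy you. You want one number per gene, and in HeLa kinome screens, four siRNAs pooled in one well can give a number that agrees with other vendors' libraries at least as well as your average would. That takes 700 wells.

Not every lab finds this, so begin with a plateful of randomly chosen genes. Run them pooled and separately, both in duplicate, and also measure them with independent siRNAs from another vendor. Average those as your reference, and correlate each format with it. Now resample the genes with replacement many times, recomputing the difference between the two correlations to get an interval. If singles clearly win, use them. If the interval rules out a loss you would care about, use pools. If you can't tell, or both correlations sit near zero, add genes or reference sequences. And if you can't run a check at all, pool.

For the pooled screen, use 384-well plates with 1.6 pmol of total siRNA and 0.1 μl of RNAiMAX in a final 80 μl. That is 20 nM altogether, or 5 nM of each sequence. Allow 72 hours for knockdown, then add your LDL and image. Do two independent replicates. Normalize for batch effects, turn the uptake values into Z-scores, and rank the genes by the mean of their two scores.

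Now, you'll be tempted to spend the savings on a third replicate. Here is the thing to remember. Repeats of identical siRNAs should correlate at about 0.5 or better, yet different single siRNAs against the same genes barely correlate at all. Even averages of six agree only weakly. Which sequences you picked matters more than your technical noise, and a pool can give you the same off-target effect twice. So once your duplicates agree, call the top genes candidates and order new sequences against them.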